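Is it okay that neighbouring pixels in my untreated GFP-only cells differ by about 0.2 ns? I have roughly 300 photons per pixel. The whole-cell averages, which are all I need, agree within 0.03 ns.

Yes, that's normal photon noise. With 300 photons and a GFP lifetime around 2.5 ns, the best possible precision is roughly the lifetime divided by the square root of the count, or about 0.14 ns per pixel. Differences of 0.2 ns between neighbours are just what you'd expect.

Your whole-cell averages draw on far more photons, and agreement within 0.03 ns is good. Keep your current settings and carry on, using one lifetime value per cell.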